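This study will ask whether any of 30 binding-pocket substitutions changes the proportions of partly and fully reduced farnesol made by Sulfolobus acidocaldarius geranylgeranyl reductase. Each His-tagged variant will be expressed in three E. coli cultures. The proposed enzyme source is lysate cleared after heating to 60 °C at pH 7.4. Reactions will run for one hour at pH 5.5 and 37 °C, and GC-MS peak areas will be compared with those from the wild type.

**Enzyme source.** We will replace the heated lysate with unheated, affinity-purified enzyme. Heat-enriched preparations of this reductase largely precipitate at pH 5.5, which would confound comparisons of how far reduction proceeds. The report is a passing one with no established cause. The affinity preparation is active and shows no detectable precipitation at that pH.

**Preparation.** Filtered lysates will be bound to cobalt resin, washed and eluted in 10 mM PBS, pH 7.4, containing 25 mM EDTA and 50 mM NaCl. This avoids imidazole, which resists acidification and can disturb product derivatization and recovery.

**Verification.** A wild-type aliquot will be split between assay buffer and an equal dilution at pH 7.4. After an hour at 37 °C, both will be centrifuged and their fractions compared by SDS-PAGE. The acidic supernatant will be tested on farnesol.

**Comparison.** We will match enzyme concentrations, express each product as a share of total product, and treat cultures as replicates. Only reactions made with unheated eluates will enter the comparison with the wild type.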